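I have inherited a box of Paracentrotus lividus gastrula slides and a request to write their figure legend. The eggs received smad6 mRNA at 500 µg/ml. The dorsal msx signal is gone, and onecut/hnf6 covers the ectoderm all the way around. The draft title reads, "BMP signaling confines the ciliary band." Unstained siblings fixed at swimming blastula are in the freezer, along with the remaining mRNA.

Before I credit BMP with this pattern, I need to know what 500 µg/ml inhibits. In this species, Smad6 spares Nodal targets below roughly 180 µg/ml but suppresses them above roughly 220. Losing BMP alone frees only dorsal ectoderm to become ciliary band, because Nodal still represses that fate ventrally. Staining all the way around suggests that both restraints are gone. The missing msx cannot settle it, since Nodal induces BMP2/4 and either block would erase msx.

I will hybridize the frozen blastulae for chordin, a direct Nodal target, beside uninjected controls. If only the controls stain, the legend should describe a phenotype resembling Nodal loss, with that inhibition inferred from target expression.

A claim about BMP alone needs new injections. Those cutoffs are approximate, so I will dilute the same mRNA across both ranges and find a dose that abolishes dorsal msx while leaving chordin. Its gastrulae should match BMP2/4 morphants, while the present slides should match SB431542-treated embryos. The title has to wait.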